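Dear colleague,

A lead acetate strip is meant to sort cattle Campylobacter into two types, by darkening when a culture gives off hydrogen sulfide. Read at the standard three days, it misfiles slow producers, most of which would declare themselves by five.

Something similar befalls blood-brain barrier cells grown from mouse stem cells. Nobody knows why they need a week to tighten when many human cultures need two days, but on the human calendar they look defective. In each case, the verdict falls due before a capable culture is ready.

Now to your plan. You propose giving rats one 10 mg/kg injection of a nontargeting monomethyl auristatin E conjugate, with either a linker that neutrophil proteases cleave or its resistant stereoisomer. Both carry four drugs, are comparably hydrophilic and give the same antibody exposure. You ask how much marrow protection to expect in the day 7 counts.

I expect little or none to be visible, even if the protection is real. Day 7 is your three-day strip, and cleavage injury your slow culture. Both groups may look healthy, tempting you to abandon the resistant linker.

The first week seems chiefly to report hydrophobicity, on which your linkers agree. Cleavage probably takes its toll cumulatively, so your rats need more doses as well as the patience those cultures require. Inject on days 1, 8, 15 and 22, and add vehicle controls. Look for the difference in neutrophils and reticulocytes on days 22 and 29, and confirm it in day 29 marrow sections.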